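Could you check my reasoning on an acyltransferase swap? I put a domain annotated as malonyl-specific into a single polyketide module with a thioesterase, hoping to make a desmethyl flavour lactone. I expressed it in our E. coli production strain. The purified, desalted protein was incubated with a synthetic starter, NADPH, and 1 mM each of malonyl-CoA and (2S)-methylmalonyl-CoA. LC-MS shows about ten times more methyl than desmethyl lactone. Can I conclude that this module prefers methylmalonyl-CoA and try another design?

Yes, provided the routine analytical checks hold. A ratio like yours can mislead when the products are made inside propionate-fed E. coli, where methylmalonyl-CoA is abundant and malonyl-CoA is scarce. There you would add MatC and MatB and feed malonate before judging. Your products came from purified protein given equal amounts of both substrates, so the host's pools play no part. You can read the ratio in the usual way.

1. Calibrate both lactones with authentic standards in your reaction buffer, since equal amounts may give different signals. If you must use a surrogate standard, say so.

2. Run controls without enzyme and without starter. Both product peaks should depend on the complete reaction.

3. Take several early time points, while product formation is linear and less than about a tenth of either extender has been consumed. This keeps the substrate ratio close to the one you set.

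4. Calculate selectivity as S = (desmethyl/methyl) ÷ ([malonyl-CoA]/[methylmalonyl-CoA]). Your substrate ratio is one, so S is about 0.1 if calibration leaves your estimate unchanged.

5. Repeat with an independent protein preparation, checking on a gel that it is full length. Report both formation rates, S and its spread, together with the substrate concentrations.

6. Assay the unmodified module alongside it. This tells you whether the swap changed the preference at all and how much activity it cost.

7. If the preference holds, record that this hybrid favours methylmalonyl-CoA under these conditions, and move on to another donor domain or different junctions.

Word the conclusion as a property of the whole module. Product formation includes condensation and later processing, so this assay does not locate the preference in the acyltransferase alone. It does give you sound grounds for redesigning the construct, and you need no change to the host or its feed to make that decision.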